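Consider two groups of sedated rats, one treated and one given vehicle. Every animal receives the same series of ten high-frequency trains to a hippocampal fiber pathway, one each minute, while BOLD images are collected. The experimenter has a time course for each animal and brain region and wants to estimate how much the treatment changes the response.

The first train prolongs the hippocampal response in about half of sessions, probably through afterdischarges, and their late amplitudes differ by D. A group with fraction p of these averages A + pD, where A is the brief-state amplitude. Subtracting groups therefore adds (p1 − p2) × D to the treatment effect, even without train one. Within a state, that term vanishes.

So classify sessions blind by first-response recovery, average trains five to ten per animal, and compare within states. Report counts and pooled results too, since treatment might change p.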